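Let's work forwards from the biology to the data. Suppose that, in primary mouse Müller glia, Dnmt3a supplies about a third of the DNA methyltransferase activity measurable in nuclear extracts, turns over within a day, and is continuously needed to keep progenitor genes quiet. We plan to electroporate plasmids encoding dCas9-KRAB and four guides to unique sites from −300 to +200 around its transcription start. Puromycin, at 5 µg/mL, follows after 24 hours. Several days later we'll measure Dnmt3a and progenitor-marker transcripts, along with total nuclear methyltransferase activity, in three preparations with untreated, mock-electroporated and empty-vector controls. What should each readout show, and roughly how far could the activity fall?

The activity assay responds to methyl groups added to DNA by any enzyme in the extract, so I expect two thirds of the signal to survive even complete Dnmt3a loss. With turnover within a day, several days of repression should let the protein follow its transcript down.

Could the system also silence Dnmt1 or Dnmt3b? The guides target unique sites, KRAB acts locally, and those genes lie on other chromosomes, so direct repression is unlikely. A secondary rise, perhaps in Dnmt1 as cells re-enter the cycle, could blunt the fall, but the remaining activity would have to increase by roughly 40 to 50% to erase it. Nothing given predicts that much.

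I also wonder whether electroporation and puromycin could raise markers such as nestin through stress. If Dnmt3a repression did nothing, that rise would appear equally in selected empty-vector cells, making them my main comparator. Untreated and mock cells lack resistance and must stay unselected to provide material.

I therefore expect Dnmt3a transcript to fall substantially, progenitor-marker transcripts to rise above the controls, and total nuclear methyltransferase activity to fall modestly. The controls should be broadly alike, apart from any stress response. A knockdown of roughly 70 to 90% would remove about 23 to 30% of total activity. The most that Dnmt3a loss can directly remove is about a third, leaving about 67% of control. A much larger fall would point to changes in other enzymes, cell health or extract quality.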